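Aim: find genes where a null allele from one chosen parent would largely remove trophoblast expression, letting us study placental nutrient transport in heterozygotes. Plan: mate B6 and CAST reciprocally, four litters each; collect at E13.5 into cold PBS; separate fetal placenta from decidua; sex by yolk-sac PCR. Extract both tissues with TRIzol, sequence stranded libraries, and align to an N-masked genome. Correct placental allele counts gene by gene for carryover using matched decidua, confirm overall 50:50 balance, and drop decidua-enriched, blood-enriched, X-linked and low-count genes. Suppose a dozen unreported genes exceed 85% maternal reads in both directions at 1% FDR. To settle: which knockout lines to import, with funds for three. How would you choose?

Before ranking the genes, we should ask what else gives 85% maternal reads in both directions. Strain effects and mapping bias should follow the strain, so reciprocal crosses and masking deal with them. Removing X-linked genes deals with paternal X inactivation. RNA from the mother's own cells, however, looks maternal in both crosses.

For a biallelic gene to reach 85%, maternal cells must supply 70% of its transcripts. If they contribute roughly 2% of the sample's RNA, they need to express it a little over a hundred times more strongly than fetal cells do, which is ordinary for a cell-specific gene. Overall balance would meanwhile shift only to 51:49, so that check offers little protection.

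Your correction and filters should catch such genes when the contaminating cells resemble bulk decidua or blood. But the thin maternal layer adhering to the placenta, and maternal immune cells lodged within it, need not resemble either. A gene induced in those cells could be scarce in the decidua we collected, receive almost no correction and pass both filters. Among roughly 12,000 genes, only one in a thousand need behave this way to supply the whole dozen. The FDR cannot help, because the maternal excess is real. Some candidates may be imprinted, but these data cannot tell us which.

I am fairly confident that the risk is too high to import any line yet. I would add one test, transferring reciprocal hybrid embryos into a third strain and assaying the candidates at E13.5, using variants that distinguish the recipient's transcripts. True imprinting will still favour the egg donor's allele, whereas contamination will follow the recipient. Then import up to three lines whose genes pass, favouring the least paternal expression and a plausible role in nutrient transport, and accepting that none may qualify.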